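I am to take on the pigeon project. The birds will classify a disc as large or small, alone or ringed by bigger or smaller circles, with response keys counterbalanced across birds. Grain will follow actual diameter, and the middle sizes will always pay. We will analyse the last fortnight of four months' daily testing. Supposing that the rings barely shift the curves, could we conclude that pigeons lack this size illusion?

A referee would ask about key preferences, but counterbalancing takes care of those. I am more bothered that we measure only after a long education in giving the physically right answer. A subject with no distortion and a subject that has learned to allow for one can produce the same choices.

If one ring makes discs look larger, a bird will lose grain by pecking "large" too often, and can win it back by demanding more apparent size whenever that ring appears. Its curves would converge with the illusion intact. Free grain for middle sizes doesn't rescue us, since the errors outside that band still run one way. Random grain or none would be no better. I don't know how fast pigeons would learn this, but a null result couldn't exclude it.

So I need to pay for apparent size from the first day with rings. I'll train on lone discs until the birds are unbiased, then interleave those as the reference. A joint fit, with informative priors and updated every trial, will estimate each ring's perceptual shift apart from a decision bias common to all displays. The diameter dividing "large" from "small" will move by that shift alone. I'll use birds that have never been trained with rings, because the fit would take old compensation for perception, and I'll test all four months of estimates for a trend toward zero before interpreting a small effect.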